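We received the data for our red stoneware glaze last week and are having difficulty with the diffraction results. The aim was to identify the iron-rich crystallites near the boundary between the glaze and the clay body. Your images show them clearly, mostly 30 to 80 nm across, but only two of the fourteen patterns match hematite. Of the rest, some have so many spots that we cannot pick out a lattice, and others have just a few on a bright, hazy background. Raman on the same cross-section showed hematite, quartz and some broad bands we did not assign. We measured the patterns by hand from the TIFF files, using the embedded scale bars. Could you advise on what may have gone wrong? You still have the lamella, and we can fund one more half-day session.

Most likely, our patterns sampled too much material around each crystallite. Your two matches and the Raman make hematite a sound identification for some grains, but the other twelve remain open. These are the causes I would consider, likeliest first:

- The crowded patterns probably include several crystals, because a selected-area aperture typically covers 150 nm or more. A smaller probe will isolate them unless they overlap.
- The hazy patterns probably come from crystals tilted off a zone axis and surrounded by glass, which could also explain the broad Raman bands. Thinner areas and tilting should help.
- Some grains may be another phase, such as a spinel (magnetite, maghemite or hercynite) or epsilon iron oxide, which occurs in iron-rich glazes. Recurring spacings that don't fit hematite would point to this.
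- The scale bars may be slightly off, making every spacing wrong by the same percentage. This is unlikely if the two matches used the same camera length as the rest.

Before spending the session, please send us your measurements and Raman spectra so we can check them against the original files. Individual spots are useful even without a recognisable lattice. Measure between opposite spots through the centre, halve that distance and take the reciprocal. Spacings of 3.68 and 2.70 Å support hematite, while about 4.8 and 2.95 Å suggest magnetite or maghemite. Don't rely on 2.52 Å, which all three share. Quartz (4.26 and 3.34 Å) and mullite (5.39 and about 3.4 Å) may also appear.

For the half day, I suggest we check calibration against gold, then use nanobeam diffraction with a 5 to 10 nm probe on about ten crystallites in the thinnest part of the lamella. We would take EDS from each and tilt three or four representative grains to two zone axes, using lattice images where grains still overlap. If quartz overlaps a crystallite, we could image it and then try amorphising the quartz with the beam at 200 to 300 kV, removing its spots and double diffraction. We would first check that a spare crystallite's own spots survive unchanged.

That should identify the main phases, although separating magnetite from maghemite may need EELS. If the existing images suggest the lamella is too thick, we should thin it briefly beforehand.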